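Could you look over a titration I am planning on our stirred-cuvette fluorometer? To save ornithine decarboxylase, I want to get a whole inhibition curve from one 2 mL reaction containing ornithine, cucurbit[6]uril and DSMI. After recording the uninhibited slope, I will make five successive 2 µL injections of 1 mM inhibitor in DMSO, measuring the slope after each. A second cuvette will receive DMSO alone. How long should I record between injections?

No interval will rescue this design, because the injections themselves strip dye from the host. DMSO competes with DSMI for cucurbit[6]uril, leaving a signal fraction near 1/(1 + DMSO%/0.056). Your first injection gives 0.1% and leaves about a third. Your fifth leaves about a tenth. The slopes will flatten even with an inactive compound, and the reference cuvette will reveal that loss without restoring any measuring range.

1. Find your solvent ceiling. Titrate DMSO from zero to 0.5% into the complex and into dye alone, including several points below 0.02%. At each level, subtract the complex's fluorescence with saturating putrescine from its fluorescence without. Expect this window to hold up to about 0.005%, although that figure has limited support and depends on your mixture.

2. If the inhibitor dissolves in water, inject an aqueous stock and keep recording continuously. Reaching 5 µM within 0.005% DMSO would otherwise take a 100 mM stock, prediluted in buffer. Count the total solvent from all injections.

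3. If neither is feasible, prepare one small reaction per dose, all at 0.5% DMSO and without reporter. At set times, transfer 20 µL into 1,980 µL of reporter and read immediately. The minimum dilution is the reaction's DMSO percentage divided by your ceiling, here 100-fold.

4. Make sure you can see the diluted product. Prepare putrescine standards with the same ornithine and solvent, and use them to choose substrate concentration, enzyme amount and sampling times. Be sparing with extra ornithine, which makes competitive inhibitors seem weaker.

5. Use 10 mM Tris if it holds the pH. Dilute buffer improves the window but offers no protection from DMSO.

6. Check enzyme-free cuvettes. Vehicle and solvent-free samples should have similar brightness and similar responses to putrescine, and inhibitor alone should leave the signal intact.

Once these checks pass, plot the rate of putrescine formation against dose.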